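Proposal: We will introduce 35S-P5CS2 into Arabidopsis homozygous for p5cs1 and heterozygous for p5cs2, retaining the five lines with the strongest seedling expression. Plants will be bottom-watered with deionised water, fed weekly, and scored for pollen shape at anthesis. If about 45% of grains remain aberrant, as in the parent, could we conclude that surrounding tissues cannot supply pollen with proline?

Review: The inference assumes that a donor chosen early is still producing when the recipient needs it. If production has ceased, failure to benefit tells us nothing about transfer.

The donors here are floral tissues, where 35S-P5CS can apparently be silenced even after strong vegetative expression. With floral proline back at the parental level, 45% aberrant pollen is expected whether or not transfer is possible. Rejecting affected lines could eliminate all five.

Please add watering with 100 mM NaCl twice weekly, from the onset of flowering onward. This can replenish floral proline with no evident worsening of the pollen, though support is limited and the mechanism unexplained. Include wild type, parent and transgenics, each salted and unsalted, and confirm that wild-type pollen tolerates the dose. In at least three inflorescence samples per group, salted transgenics should show proline well above the salted parent and near unstressed wild type.

Even then, a claim about all surrounding tissues would need a tapetum driver. For the narrower claim that 35S-supplied proline fails to rescue, score flowers formed under salt, in lines with verified recovery.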